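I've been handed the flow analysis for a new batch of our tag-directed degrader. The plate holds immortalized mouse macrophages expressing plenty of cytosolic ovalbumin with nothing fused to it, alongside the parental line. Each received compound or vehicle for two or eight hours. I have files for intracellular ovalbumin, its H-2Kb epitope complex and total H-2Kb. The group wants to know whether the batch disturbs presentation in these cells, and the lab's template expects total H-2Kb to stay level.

Is a level total a fair requirement? It wouldn't be if the compound were rapidly destroying a large store of antigen with a strong epitope. The released peptides could then bring additional H-2Kb to the surface, and I'd need to judge specificity from H-2Db and antigen-free cells.

But this ovalbumin has no tag, so the degrader has nothing to recruit it by. It will turn over at its usual rate, with no burst of peptides. The template's expectation is right, and I'll use it.

I'll gate on live single cells and take median fluorescence for each replicate. For the complex, I'll subtract the signal from stained parental cells. Then I'll compare compound with vehicle at each time for ovalbumin, complex and total H-2Kb, checking the parental totals as well.

If everything stays within normal replicate variation, I'll report no detectable disturbance at this dose and these times. If H-2Kb shifts reproducibly, I'll flag an unintended effect of the batch and check viability and solvent matching.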